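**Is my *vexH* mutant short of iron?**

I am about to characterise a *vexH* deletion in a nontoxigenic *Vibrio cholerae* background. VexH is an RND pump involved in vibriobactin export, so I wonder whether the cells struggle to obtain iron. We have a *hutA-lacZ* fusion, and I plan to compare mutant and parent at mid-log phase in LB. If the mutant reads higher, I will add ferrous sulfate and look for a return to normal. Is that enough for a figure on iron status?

**Best answer**

You need more than *hutA*, because it also responds to the Cpx envelope stress system. When *V. cholerae* lacks all six RND pumps and grows exponentially in rich medium, *hutA* rises while other Fur targets show no clear change. Deleting *cpxR* removes that rise and leaves the parent's baseline alone. The Cpx activation requires vibriobactin synthesis, perhaps because retained vibriobactin takes iron from respiratory proteins. Losing only *vexH* may or may not have the same effect, so test your own strain.

1. Measure *hutA*, *irgA*, *tonB1* and *vibF* in mutant and parent, using your LB and the same growth phase. This matters most, as it shows whether the Fur regulon is responding broadly. Add *cpxP* to follow Cpx activity.
2. Treat parallel cultures with dipyridyl, starting at about 130 µM for one hour. A flat reporter is informative only if it can respond to iron limitation.
3. Assay any elevated target in four strains: the parent, Δ*vexH*, Δ*cpxR* and Δ*vexH* Δ*cpxR*. If the mutant's excess disappears without *cpxR*, it depends on Cpx. The single *cpxR* deletion shows whether you have merely shifted the baseline.
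4. Leave the ferrous sulfate rescue out of your argument. In the six-pump mutant, 500 µM iron turns Cpx off. Iron also promotes Fur repression, so both accounts predict a fall in *hutA*.

If several Fur targets rise together in untreated Δ*vexH*, investigate iron limitation. If the others respond to dipyridyl but otherwise stay flat, and the *hutA* rise needs *cpxR*, report Cpx-dependent expression and stop using that fusion as your iron readout. Build the figure around the full panel, and start making the two *cpxR* deletions now.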